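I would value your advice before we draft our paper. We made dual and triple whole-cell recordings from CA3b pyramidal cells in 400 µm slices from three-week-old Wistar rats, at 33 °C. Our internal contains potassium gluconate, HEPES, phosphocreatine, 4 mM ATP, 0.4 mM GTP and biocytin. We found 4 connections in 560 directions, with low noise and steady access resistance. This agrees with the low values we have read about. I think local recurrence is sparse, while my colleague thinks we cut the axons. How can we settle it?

There is a third possibility to test first, which is that recording suppressed the connections. Pipettes under pressure release ATP and GTP, which may depress transmission before break-in. Steady access cannot reveal this, and published values obtained with similar internals may share the bias. Your 0.7% could correspond to something nearer 4–5%.

1. Give priority to a fresh, interleaved series, assigning separate slices to your current internal or the same recipe without ATP and GTP. Keep age, temperature, subregion and soma distance alike, and plan on about 500 directions per arm.
2. Approach gently, avoid repeated attempts, and follow response amplitudes for rundown.
3. Compute connections per tested direction in each arm, and the ratio between arms, with animal-clustered intervals. A clear nucleotide-free excess indicates masking.
4. Reconstruct your biocytin fills. Frequent axon-to-dendrite contacts in unresponsive pairs would count against your colleague's explanation.
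5. If you can, cross-check with voltage imaging, which needs no pipettes.

Support for this effect comes from limited data, and spill remains a hypothesis. For now, call 0.7% a detection rate with this internal, and leave sparseness out of the draft.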